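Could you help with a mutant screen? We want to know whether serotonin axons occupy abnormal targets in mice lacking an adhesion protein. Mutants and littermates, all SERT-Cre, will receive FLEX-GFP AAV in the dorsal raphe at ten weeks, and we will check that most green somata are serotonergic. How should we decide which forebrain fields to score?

Many would worry about transient SERT expression outside the raphe in pups, but your reporter arrives in adulthood. Notice instead that many bystander cells receive something supposedly inactive, and inactivation often leaves enough function to register. Autophagy proteins with a "dead" docking motif can still bind most partners, possibly through neighboring residues. Your inverted GFP may similarly work a little in Cre-negative neurons, whose axons could pass for misrouted serotonin fibers.

Cre-dependent vectors do leak, however good the somata look. Roughly 1–10% of labeled ascending axons can be non-serotonergic, a figure mainly from lox-stop-lox designs, so measure your own. In both genotypes, co-stain every field for GFP, SERT and serotonin. Score it only where SERT or serotonin follows the green axons through consecutive optical sections, and tabulate GFP-only fibers separately.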